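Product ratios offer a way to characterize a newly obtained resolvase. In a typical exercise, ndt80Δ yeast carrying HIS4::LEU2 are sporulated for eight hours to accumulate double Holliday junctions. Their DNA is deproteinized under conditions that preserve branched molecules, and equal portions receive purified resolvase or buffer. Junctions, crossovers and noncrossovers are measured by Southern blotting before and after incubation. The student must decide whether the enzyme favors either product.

Before subtracting a control, ask whether the enzyme could change the background that the control represents. That happens in living ndt80Δ cells, where continuing double-strand breaks supply young intermediates destined to become noncrossovers. An induced nuclease probably diverts some of these, so subtraction undercounts its noncrossovers. Such experiments require breakage to be stopped before induction.

Here the enzyme acts on deproteinized DNA. No new meiotic breaks form, and no repair machinery is producing noncrossovers for it to displace. Ordinary subtraction is therefore appropriate.

Digest with XhoI and NgoMIV, express crossovers (CO) and noncrossovers (NCO) as percentages of lane signal, and calculate:

(CO with enzyme − CO with buffer) / (NCO with enzyme − NCO with buffer).

Confirm that junctions persist in buffer and decline as products appear with enzyme. A ratio near one indicates little preference, whereas a reproducibly much higher ratio indicates crossover bias. The conclusion applies to naked DNA from this hotspot, because proteins bound to junctions in cells may influence how they are cut.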